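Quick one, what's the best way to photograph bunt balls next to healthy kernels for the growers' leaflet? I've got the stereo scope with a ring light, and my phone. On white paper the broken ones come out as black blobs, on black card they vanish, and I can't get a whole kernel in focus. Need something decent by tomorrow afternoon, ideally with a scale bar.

Use a mid-gray background, soft light from the side and your phone on its own. White paper makes the camera underexpose the spores, and black card leaves no outline. The phone also keeps more of a kernel in focus than the scope will, with enough detail for a leaflet.

- Lay out a healthy kernel, an intact bunt ball and a broken one on matte gray card. Place the broken one last, since the spores smear everywhere. Cutting one with a razor blade gives a tidier view of the contents.
- Work beside a window out of direct sun, or use a desk lamp through tracing paper, low and to one side. Stand white card opposite to fill the shadows. Leave the ring light and flash off, as frontal light flattens the texture.
- Rest the phone on a stack of books, pointing straight down from about 10 to 15 cm. Use the main camera at 2× and back away if it won't focus. Avoid portrait mode.
- Lock focus on the kernels, then raise the exposure until the spore mass shows texture without the healthy grain washing out. Use the timer and take several exposures.
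- Include a millimeter ruler at the edge, level with the kernels. In Fiji, draw a line along 10 mm, use Set Scale and add a 5 mm bar before cropping the ruler away. You can also draw a bar against the ruler in PowerPoint and group it with the picture so they resize together.

If the phone can't get enough detail, fix it over an eyepiece at the scope's lowest magnification, with the same lighting. Take 10 to 15 frames while stepping the focus from top to bottom, and merge them in Photoshop or the free program Picolay. Photograph the ruler at the same zoom.

Aim for about 1,000 pixels across for an 8 cm picture, and print a test today, because dark tones usually come out darker on paper.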